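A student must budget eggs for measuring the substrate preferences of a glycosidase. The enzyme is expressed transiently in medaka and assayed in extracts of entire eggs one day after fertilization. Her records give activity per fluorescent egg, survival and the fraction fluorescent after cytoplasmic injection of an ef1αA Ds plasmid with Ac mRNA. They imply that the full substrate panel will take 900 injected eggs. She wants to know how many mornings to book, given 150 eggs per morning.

Most people would divide 900 by 150 and book six mornings. That treats yield per egg as fixed, so consider where it comes from.

An injected egg contributes if it survives, with probability s, and then expresses, with probability p. If each positive egg supplies activity a, a total requirement T takes

N = T ÷ (a × s × p) eggs.

The term p is already near one for the usual constructs at either injection site, so counting fluorescent eggs cannot identify the best condition.

The term a sums activity inside and outside the embryo. Cytoplasmic injection is designed to serve the embryo, but the extract collects both. Delivering an ef1αA plasmid to the yolk multiplies activity by roughly 3.5. This factor belongs to the combination: β-actin plasmid and capped mRNA approximately equal ef1αA in cytoplasm, yet neither gains much, if anything, in yolk.

The term s falls with yolk injection to about 0.8 of its former value. Assuming similar total protein per egg, yield therefore changes by 3.5 × 0.8, or nearly threefold. She would need about 320 eggs and should book three mornings.

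The procedure follows from those terms:

1. Keep the ef1αA Ds construct, with a luciferase-EGFP fusion if tolerated.
2. Use 10 ng/µL DNA plus 100 ng/µL Ac mRNA. Much less DNA lowers a, while twice as much only lowers s.
3. Inject 2–4 nL into the yolk of unaligned one-cell eggs seated in wells. Any target number of survivors takes a quarter more eggs, which N already includes.
4. Collect eggs with fluorescent yolks after a day at 28°C, since a shrinks thereafter.
5. Homogenize them whole, starting at 40 per 50 µL of buffer, and assay cleared extract against uninjected material.

The multiplier is provisional for this enzyme. She should measure a, s and p at both sites on the first morning, then recalculate N.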